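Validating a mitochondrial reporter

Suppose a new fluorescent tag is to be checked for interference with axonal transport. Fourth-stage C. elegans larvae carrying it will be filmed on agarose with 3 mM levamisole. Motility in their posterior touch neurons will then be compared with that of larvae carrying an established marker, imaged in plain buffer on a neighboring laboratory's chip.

This design confounds the tag with the preparation. In these neurons, that dose of levamisole approximately doubles the proportion of moving mitochondria relative to drug-free membrane restraint, so a harmless reporter could appear disruptive. Transferring the treated worms to a chip leaves the increase in place. If, as is likely, the drug also slows anterograde transport, that error will follow them too. Compute the proportion per animal as moving mitochondria over all mitochondria, and assess speeds separately. Judge the reporter only after filming both strains without drug under a flexible PDMS membrane, with identical pressure, axonal region and movement threshold.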